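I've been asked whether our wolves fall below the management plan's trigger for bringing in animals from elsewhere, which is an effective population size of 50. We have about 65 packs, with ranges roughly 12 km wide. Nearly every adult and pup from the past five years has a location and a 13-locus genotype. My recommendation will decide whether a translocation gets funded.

Near-complete samples contain both pups at home and relatives breeding nearby. Thinning kin too widely can, against expectation, lower sibship Ne by a third or more, enough to trigger our translocation falsely. I'll remove one animal per first-degree pair only within 12 km, run COLONY's full-likelihood method, and compare with 65, since pack number approximates wolf Ne. Evidence for the effect is limited, so I'll also report estimates and sample sizes at 8 and 25 km. If only the widest cutoff falls below 50, that won't justify moving wolves.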